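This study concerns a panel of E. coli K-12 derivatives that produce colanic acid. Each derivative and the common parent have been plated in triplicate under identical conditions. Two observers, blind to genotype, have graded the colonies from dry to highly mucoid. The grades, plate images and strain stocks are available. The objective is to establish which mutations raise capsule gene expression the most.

The conventional analysis would treat mucoidy grade as a measure of expression, but this confuses gene activity with where the polymer ends up. Shed polymer is associated with abundant slime, whereas a strain with anchored capsule may receive a low grade despite much higher expression. Grades will therefore be descriptive, and the ranking will remain undetermined without transcript data.

**Cultures.** Broth cultures will share the medium and temperature of the plates. Exponential and stationary samples will be analyzed separately because rankings may differ.

**Cell recovery.** Anchored capsule can hinder sedimentation, so a routine harvest could lose the most relevant cells. We will first centrifuge 1 ml for 10 minutes at 3,300 × g and express mid-depth turbidity as a fraction of the initial value. Resistance must persist after dilution, and added wild-type cells must sediment normally, to exclude viscous medium. Suspended cells will be included in RNA extraction.

**Primary outcome.** Strains will be ranked by *wza* RT-qPCR, normalized first to 16S rRNA and then to the parent. We will measure *rprA* as an additional indicator of Rcs activity.

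**Polymer distribution.** Whole culture will be boiled for 15 minutes, clarified, treated with nucleases and protease, and dialyzed. Fucose will be quantified against standards near 400 nm using sulfuric acid and cysteine. An unboiled aliquot of that culture will be centrifuged for 30 minutes at 15,000 × g, and only its clear top zone will be processed likewise. Filtration is excluded because even free polymer may not pass 0.45 µm pores. The ratio of cell-free to total fucose will define the shed fraction, with the balance counted as cell-associated.

**Control.** Deletion of *wcaJ* or *rcsB* must eliminate both mucoidy and sedimentation resistance.

**Interpretation.** Low grades will not be taken to imply high expression. Support for the shedding explanation is limited, so we will check grades against shed fractions, recognizing that agar and broth may differ. Anchoring caused by strong activation remains hypothetical, and conclusions will cover colanic acid only.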